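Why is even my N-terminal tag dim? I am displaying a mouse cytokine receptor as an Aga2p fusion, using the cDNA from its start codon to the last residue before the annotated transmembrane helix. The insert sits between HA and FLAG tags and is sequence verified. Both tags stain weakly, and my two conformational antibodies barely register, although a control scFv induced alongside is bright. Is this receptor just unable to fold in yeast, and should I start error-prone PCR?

Test your boundaries first. Starting at the start codon retained the native signal peptide, although the vector supplies its own. Ending at the helix may also have included hydrophobic residues beyond the fold. Either can strongly lower both tags and nearly abolish conformational binding, probably because the whole fusion aggregates and stays inside the cell, HA included.

Compare the C-terminal end with a predicted structure and look for a nearby exon junction. Keep structural cysteines and required epitopes. Build versions with and without the signal peptide and any suspect tail, and run three independent inductions, setting voltages on your scFv.

Divide each geometric mean by that of the fully trimmed version. A fall in both tags means poorer display, a larger antibody fall suggests poorer folding too, and loss of FLAG alone suggests truncation. Keep the best construct.

This behavior is documented for one protein, so your comparison decides. If the trimmed receptor displays well but still binds weakly, use that version as your error-prone PCR template.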